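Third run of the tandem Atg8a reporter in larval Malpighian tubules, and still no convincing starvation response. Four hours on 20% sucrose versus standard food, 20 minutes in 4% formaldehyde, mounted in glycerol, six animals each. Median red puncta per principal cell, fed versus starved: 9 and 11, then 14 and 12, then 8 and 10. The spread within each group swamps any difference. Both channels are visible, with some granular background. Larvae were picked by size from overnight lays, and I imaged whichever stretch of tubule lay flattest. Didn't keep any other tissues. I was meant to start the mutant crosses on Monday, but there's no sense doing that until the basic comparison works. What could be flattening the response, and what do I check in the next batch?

I suspect sampling variation is hiding a modest response, but without fat body you can't tell whether the starvation worked. Take it from the same animals next time, using LysoTracker if your driver isn't expressed there.

1. Larval age is the likeliest problem. Size is a poor guide, and older third instars begin developmental autophagy even when fed. Use a four-hour lay, uncrowded vials and feeding larvae about 80 to 88 hours after laying at 25°C. Rinse off food before starving, and give controls fresh yeasted food.

2. Tubule regions differ. Always image the main segment of the same pair, scoring five to ten cells in each of ten animals, with the animal as your replicate.

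3. Autofluorescent granules may be counted as puncta. Image reporter-free tubules at identical settings to set your threshold.

4. Fixation can blur the red-only distinction by neutralising lysosomes and restoring some GFP fluorescence. Image a few live in Schneider's medium, and measure red area as well as counts.

If fed fat body is already full of puncta, correct the staging or feeding. If starved fat body has none, correct the starvation. If only the tubules fail to respond, compare four and eight hours, then fall back on fat body if it suits your question. Collect virgins meanwhile so the crosses can start promptly.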